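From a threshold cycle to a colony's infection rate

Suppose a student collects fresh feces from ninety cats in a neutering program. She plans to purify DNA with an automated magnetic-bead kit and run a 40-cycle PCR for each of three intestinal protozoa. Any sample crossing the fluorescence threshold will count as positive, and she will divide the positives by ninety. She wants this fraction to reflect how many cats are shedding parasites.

Product roughly doubles each cycle, so a delay of ΔCt leaves an apparent recovery of 100 × 2^(−ΔCt) percent. Inhibitors carried over from cat feces can delay nearly every extract. With a six-cycle delay, a target due at cycle 36 is missed, and prevalence falls.

She therefore needs to remove inhibitors while retaining DNA. Chloroform:methanol dissolves lipids but little DNA, which suggests washing before lysis and keeping the solids. Regaining three to four cycles means roughly tenfold more apparent target.

Using a hood and resistant tubes, she mixes 100 mg of homogenized feces with 1 mL of the 2:1 solvent for 30 seconds, vortexes for 10, and centrifuges for 5 minutes at about 2,000 rpm. Both liquids become halogenated waste. All solids, interface included, dry at 40°C for at least 10 minutes before entering the kit.

Because evidence is narrow, she checks paired aliquots. ΔCt, a foreign spike's Ct in extract minus its same-run water mean, should fall. Spikes cannot register extraction losses, so known positives must also amplify no later. Negatives still above ΔCt 3 need dilution or repurification.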